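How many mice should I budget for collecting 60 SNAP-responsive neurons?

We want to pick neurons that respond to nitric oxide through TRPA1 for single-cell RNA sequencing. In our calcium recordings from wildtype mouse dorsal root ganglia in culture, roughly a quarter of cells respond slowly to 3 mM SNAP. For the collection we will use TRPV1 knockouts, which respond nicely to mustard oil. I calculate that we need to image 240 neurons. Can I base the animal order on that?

Hold the order until you have measured the rate in those knockouts. Your formula is right: k responders at rate p takes about k/p cells. However, removing TRPV1 can push TRPA1's slow SNAP response down to around one cell in a hundred, turning 240 neurons into about 6,000. Worse, that is roughly the rate without either channel, so you could be sequencing background. Mustard oil at a high dose can work even when SNAP sensitivity is gone.

Treat this as a risk to check. The evidence is slim, and different labs get different answers with different agonists. Lidocaine and hemin, for instance, still excite many TRPV1 knockout neurons. Here is what I would do.

1. Fix your scoring. Give SNAP for five minutes, put the cutoff in the first trough after the background peak of the fold-change histogram, and call onsets beyond about a minute slow, adjusting to your traces.

2. Identify the channels in wildtype cultures. Start 1 µM BCTC (TRPV1) or 100 µM AP-18 (TRPA1) three minutes early.

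3. Pilot wildtype, both single knockouts and double knockouts. Record amplitude too, since a count can miss weakened responses.

4. Set the BCTC result beside the TRPV1 knockout result. If the drug removes fast responses and keeps slow ones, but the knockout loses both, TRPA1 is probably compromised.

5. Test for rescue using 100 µM forskolin with 50 µM m-3M3FBS for ten minutes to stimulate PKA and PLC. Keep untreated cells of the same genotype, and allow for recovery being partial.

6. Confirm that sensitized double knockouts stay near background with SNAP and still respond to ATP.

If the collapse appears, consider collecting from wildtype cultures under BCTC, since sensitization could itself alter transcription. Most slow responders should remain, so you would image several hundred cells. Divide 60 by your measured rate, allow for picking losses, and divide by your usable neurons per mouse, ordering enough animals for biological replication.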